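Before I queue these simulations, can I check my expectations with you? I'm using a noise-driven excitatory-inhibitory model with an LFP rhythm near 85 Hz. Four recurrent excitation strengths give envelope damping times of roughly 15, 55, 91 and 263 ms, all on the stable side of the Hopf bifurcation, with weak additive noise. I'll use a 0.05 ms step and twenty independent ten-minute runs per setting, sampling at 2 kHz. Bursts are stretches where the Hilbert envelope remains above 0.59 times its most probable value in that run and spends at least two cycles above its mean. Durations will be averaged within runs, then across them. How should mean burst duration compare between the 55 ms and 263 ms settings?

I start from the envelope dynamics. With weak noise below the Hopf bifurcation, the system is approximately linear, so the envelope has a Rayleigh distribution and fluctuates on a timescale set by the damping time. If I divide amplitude by its mode and time by the damping time, the two settings become essentially the same process. Amplitude criteria alone would thus suggest a duration ratio near 263/55, or 4.8.

I wonder whether the cutoff could manufacture that difference. It is low, with the envelope above it about 84% of the time, so it will join neighbouring peaks into single bursts. But it scales with each run's own mode, so that fraction is the same in both settings, and the larger amplitude near the bifurcation gives no advantage. Requiring time above the mean also rejects small noise excursions. The cutoff affects absolute durations, but it would have to differ substantially in relative terms between settings to erase the trend. Ten minutes covers over 2,000 damping times even at 263 ms, so I expect the mode to be estimated well enough.

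The two-cycle rule does not scale, however. It is about 24 ms, which is 0.43 damping times in one setting and 0.09 in the other. It therefore discards more short events at 55 ms and raises that mean proportionally more. The Hilbert envelope's limited resolution of very brief dips acts in the same direction. I expect this to compress the ratio noticeably, while falling well short of removing it.

So I expect mean burst duration to be clearly longer at 263 ms, by roughly threefold and somewhat short of the full 4.8. My rough estimates are 100 ms or a little more for the 55 ms setting and 300 to 400 ms for the 263 ms setting. That increase reflects the network's slower damping, and I would queue the runs.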